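A poor rapid Nanopore library is easily read as a call for more DNA. However, more extract also means more elution buffer, and one common buffer reportedly inhibits the preparation, possibly through its azide. A smaller volume can serve better.

Similarly, weak protease digestion of concentrated plasma looks like an excess of protein, yet dialysis removes the effect by taking out small solutes. Both reactions suffer from what arrives with their input.

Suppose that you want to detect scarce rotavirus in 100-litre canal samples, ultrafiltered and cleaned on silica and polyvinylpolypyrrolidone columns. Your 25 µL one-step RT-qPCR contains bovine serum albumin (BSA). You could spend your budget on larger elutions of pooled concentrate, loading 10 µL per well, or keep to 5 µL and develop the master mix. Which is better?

Loading more raises the dose of every impurity too, and the added interference can outweigh the added target. Humic substances here stand where the buffer and plasma solutes did. Doubling the template gains one cycle at best, and may turn weak positives negative.

We recommend developing the mix, since cleanup has already been tried. BSA alone may recover about a cycle or none, whereas T4 gene 32 protein can recover 5–8. Add it at 25 ng/µL with 400 ng/µL BSA, for standards as well. Reports are limited and inconsistent, so first compare mixes with and without it, spiking rotavirus RNA into your worst extracts and water. Dilute or repurify if the difference still exceeds two cycles.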